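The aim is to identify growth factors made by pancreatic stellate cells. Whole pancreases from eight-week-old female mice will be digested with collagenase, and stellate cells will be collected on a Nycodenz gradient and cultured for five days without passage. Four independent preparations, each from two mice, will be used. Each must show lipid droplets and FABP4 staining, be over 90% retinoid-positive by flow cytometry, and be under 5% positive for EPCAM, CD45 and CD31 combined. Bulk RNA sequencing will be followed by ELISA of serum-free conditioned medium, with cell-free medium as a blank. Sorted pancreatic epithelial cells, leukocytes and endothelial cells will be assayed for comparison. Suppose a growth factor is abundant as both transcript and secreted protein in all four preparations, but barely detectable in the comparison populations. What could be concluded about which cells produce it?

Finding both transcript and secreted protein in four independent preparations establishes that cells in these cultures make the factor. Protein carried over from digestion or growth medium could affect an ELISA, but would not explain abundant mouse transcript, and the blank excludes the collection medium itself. Naming the producing cell is harder, because both assays pool everything in the dish. The purity criteria look strict, but they have a weakness that was found experimentally and cannot be read from the numbers given. The mesothelial cells covering the pancreas can be collected along with stellate cells. They also express Fabp4, many appear to score as retinoid-positive, and they generally escape EPCAM, CD45 and CD31 staining. A culture can pass such checks while being around one-third mesothelial, although the evidence is limited and the fraction may vary considerably.

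None of the three comparison populations tests that source, and four isolations by the same method could all carry it. The result would show that the cultures secrete the factor at day five, leaving stellate cells, mesothelium or both as possible producers.

The next step is to count GPM6A-positive mesothelial cells and SCA1-positive fibroblasts at day five, sort them from the CD45-negative, CD31-negative population, and assay each for the factor. Msln and Upk1b should fall sharply in the SCA1 fraction if the separation has worked. Until then, the factor should be described as a product of the preparation.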